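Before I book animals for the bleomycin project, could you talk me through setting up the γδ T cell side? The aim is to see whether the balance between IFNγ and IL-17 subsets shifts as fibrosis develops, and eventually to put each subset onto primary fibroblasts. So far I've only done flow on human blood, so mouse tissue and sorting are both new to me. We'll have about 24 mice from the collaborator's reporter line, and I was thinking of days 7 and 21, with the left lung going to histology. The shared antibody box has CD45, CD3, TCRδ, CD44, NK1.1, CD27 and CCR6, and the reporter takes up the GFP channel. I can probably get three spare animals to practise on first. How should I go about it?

I'd use the 24 mice for flow and histology, defining subsets by cytokine staining, and sort from a later cohort because yields are small.

1. Ask about the strain and what GFP reports before booking. C57BL/6 fibroses well, whereas BALB/c is relatively resistant, and NK1.1 staining fails in BALB/c and 129.
2. Allocate five saline and seven bleomycin mice per time point, allowing for losses. Use one sex, aged 8 to 12 weeks. Days 7 and 21 nicely cover inflammation and fibrosis.
3. Use your facility's established dose, typically 1.5 to 2.5 U/kg oropharyngeally in 50 µl, since potency varies. Weigh daily against agreed humane endpoints.
4. Perfuse, tie off and remove the right lobes, then inflate the left with formalin. Mince the right lobes and digest in 1 mg/ml collagenase D with 0.1 mg/ml DNase I for 30 to 45 minutes at 37°C. Strain and lyse red cells.
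5. Stimulate two thirds for four hours with PMA (50 ng/ml), ionomycin (500 ng/ml) and brefeldin A. Keep the rest for surface staining and an unstimulated control. You'll need to buy IFNγ and IL-17A antibodies, fixable viability dye, Fc block and counting beads.
6. Gate live, single CD45+ CD3+ TCRδ+ cells and report numbers as well as percentages. IFNγ types are generally CD27+, and IL-17 types CD27-negative and CD44-high. NK1.1 and CCR6 each mark only part of a subset. Sort on CD27 without requiring NK1.1, which favours IFNγ types in C57BL/6J but IL-17 types in FVB/n lung.

Use the first spare for digestion and titration, the second for checking your markers against cytokine staining and the third for a trial sort. Run spleen alongside, digested and undigested, to reveal marker loss. Avoid FITC, fix with formaldehyde before permeabilising to preserve GFP, and borrow GFP-negative cells as a control.

For the fibroblasts, expect only thousands of cells per subset per mouse, so pool three to five lungs and use 96-well plates. If that falls short, expanded lymph node and spleen subsets are a workable, though less representative, substitute.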